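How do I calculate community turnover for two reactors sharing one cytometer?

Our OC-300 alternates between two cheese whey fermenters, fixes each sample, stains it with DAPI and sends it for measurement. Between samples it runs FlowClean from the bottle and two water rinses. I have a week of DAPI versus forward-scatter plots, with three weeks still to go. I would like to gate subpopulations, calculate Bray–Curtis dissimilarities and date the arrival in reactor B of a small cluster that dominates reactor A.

Change the wash before calculating turnover. FlowClean contains protease and detergent, and traces probably survive two rinses and attack the next sample during incubation. Used neat, or even at 10%, it can distort fingerprints, which Bray–Curtis would score as community change. Neat cleaner also removes cells little better than water.

Mix 5 mL FlowClean with 495 mL ultrapure water. Run this 1% solution through the whole sample path after every measurement, followed by two ultrapure water rinses. Support for this recipe is narrow, so compare your fingerprints with hand-prepared and water-washed aliquots. Include your old wash to judge whether week one is usable.

Even then, expect about 1–4% carryover. Alternate reactor samples with fully processed water blanks for about ten pairs, and calculate 100 × blank concentration / preceding sample concentration. If the cluster in B is only a few percent of its concentration in A, confirm it in a hand-prepared sample before assigning an arrival date. Then apply one set of gates to the validated data and calculate your dissimilarities.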